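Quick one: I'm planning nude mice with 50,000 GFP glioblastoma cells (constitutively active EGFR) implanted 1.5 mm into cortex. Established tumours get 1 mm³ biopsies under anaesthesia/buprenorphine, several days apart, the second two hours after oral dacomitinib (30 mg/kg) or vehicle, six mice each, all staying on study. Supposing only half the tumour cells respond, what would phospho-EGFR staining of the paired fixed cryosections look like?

Let's draw two sections per mouse and suppose we have misread the second, even though the vehicle pairs looked fine. What could make a cell dark apart from the drug?

We could have sampled the first biopsy's wound, full of macrophages and reactive glia with little phospho-EGFR. A cubic millimetre is a substantial bite from a mouse tumour, so some repair tissue is plausible. But vehicle mice have the same wound, and GFP lets us score only intact tumour cells. To fake a response, injury would have to silence a constitutively active receptor in half those cells, and only in treated mice. That is unlikely.

Going back to the bench, we could lose phosphate before fixation. However, a piece this small fixes quickly if dropped straight into cold paraformaldehyde. Delay would tend to give general fading or a dim centre, in baseline and vehicle samples too.

The step that vehicle really can't see is the first biopsy making vessels leakier and increasing local drug delivery. That could flatter the response somewhat, but dacomitinib already enters brain and several days have passed, so we wouldn't expect it to dominate. Sampling away from the old cavity helps. Two hours is also reasonable for seeing inhibition by this irreversible drug, although it may not be maximal.

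So we expect widespread phospho-EGFR in GFP-positive cells in every first biopsy and in the second vehicle biopsies. After dacomitinib, we should see a mosaic, with roughly half the GFP-positive cells dim or negative and the rest about as bright as baseline. Responders will still be present, since two hours is too short to clear them. They may be intermingled or in patches, and large patches would make individual biopsies stray from half. Average signal would fall by up to roughly half, so we should score individual cells at matched exposure, looking for two populations rather than uniform dimming.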